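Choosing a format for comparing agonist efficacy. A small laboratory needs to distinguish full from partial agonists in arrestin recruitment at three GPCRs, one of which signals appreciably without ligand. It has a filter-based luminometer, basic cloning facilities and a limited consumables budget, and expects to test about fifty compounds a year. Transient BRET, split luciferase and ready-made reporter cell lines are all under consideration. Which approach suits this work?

I would use transient BRET, with receptor-Venus, Rluc8-arrestin and coelenterazine h, read through roughly 480 and 530 nm filters. It is inexpensive, and its unamplified, ratiometric signal suits efficacy comparisons.

Titrate receptor DNA, then fix expression and read time. Run full curves in triplicate on three days, normalising Emax to a reference full agonist on every plate. For the constitutively active receptor, the usual acceptor excess may recruit arrestin at rest and hide agonist responses. Dilute its DNA over about three orders of magnitude at fixed, low arrestin, going well below 1:1, and choose the largest reproducible agonist response. Inspect unsubtracted baselines and include an inverse agonist if available, to check for basal recruitment.

Split luciferase is the better choice if a receptor's BRET response is too small or suitable filters are unavailable, although substrate costs more and wells need baseline correction. Reporter lines suit larger screens, but are hard to justify for fifty compounds, and amplified readouts can make partial agonists look full.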